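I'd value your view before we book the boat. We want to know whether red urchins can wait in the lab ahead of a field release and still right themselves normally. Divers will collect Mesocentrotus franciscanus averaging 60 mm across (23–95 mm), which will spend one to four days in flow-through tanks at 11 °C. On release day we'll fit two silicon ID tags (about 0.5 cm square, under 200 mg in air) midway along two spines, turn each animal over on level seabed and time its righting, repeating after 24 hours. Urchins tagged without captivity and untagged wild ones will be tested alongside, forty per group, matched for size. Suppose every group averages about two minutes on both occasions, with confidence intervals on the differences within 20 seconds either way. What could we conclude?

My first thought is whether the tags could hamper the smallest animals. Two tags total under 0.4 g in air, and silicon loses over 40% of that weight in seawater. That is trivial for a 60 mm urchin, though more noticeable at 23 mm. Still, righting uses many tube feet and spines, and only two spines carry tags. The comparison between tagged and untagged wild animals tests this directly, and it leaves little room for an average effect.

Next I wonder whether pooling one to four days could hide a decline in those held longest. If a quarter waited four days and were 40 seconds slower, the group mean would move by only 10 seconds. But flowing seawater at 11 °C is comfortable for this species, and a few days is short for an animal that tolerates weeks with little food. I have no reason to expect that decline, and plotting righting time against days held would reveal a marked trend.

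Could being handled and overturned slow everyone enough to conceal a difference? Inversion is the test itself, and roughly two minutes is a credible time for healthy urchins, with ample room for impaired animals to take longer. The wild animals are tested alongside in the same water movement, and agreement again after 24 hours argues against a delayed cost over that period.

I would conclude that one to four days in these tanks, followed by tagging, leaves average righting essentially normal at release and a day later. The intervals exclude mean differences beyond about 20 seconds, or roughly 17%, so this is positive evidence of equivalence within that margin. It applies to righting under these conditions, rather than to long-term movement or survival, and that is the question you asked. I would book the boat.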